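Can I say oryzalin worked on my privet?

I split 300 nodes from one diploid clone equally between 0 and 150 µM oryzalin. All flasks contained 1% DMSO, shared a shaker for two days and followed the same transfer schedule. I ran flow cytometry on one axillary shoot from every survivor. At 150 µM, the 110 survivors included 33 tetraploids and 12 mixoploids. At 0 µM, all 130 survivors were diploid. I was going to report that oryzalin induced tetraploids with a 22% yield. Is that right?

Yes, report 22% and credit the oryzalin. Attribution gets doubtful when a yield is only a few percent and nobody has checked the ploidy of drug-free shoots, because shaking with solvent can sometimes produce polyploids by itself. Your 0 µM nodes had the same handling and screening, and all the survivors were diploid.

Zero among 130 puts the 95% upper limit for background at roughly 3/130, or 2.3% of survivors. Your treated rate is 33/110, or 30% of survivors, far beyond that. Subtracting the observed control yield changes nothing.

For the write-up, give 33/150, or 22%, per starting node, alongside the figure per survivor. Add a confidence interval for the difference between groups, and run Fisher's exact test on 33 of 150 against 0 of 150. List the 12 mixoploids separately. Show mortality for both groups, about 27% with oryzalin and 13% without.

Your conclusion applies to this clone under these conditions, and you need no further experiment to support it.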